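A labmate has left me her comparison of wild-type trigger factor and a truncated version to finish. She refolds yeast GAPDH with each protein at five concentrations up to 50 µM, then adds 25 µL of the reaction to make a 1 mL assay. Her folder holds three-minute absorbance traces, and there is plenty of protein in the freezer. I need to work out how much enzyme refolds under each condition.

A 40-fold dilution leaves as much as 1.25 µM trigger factor in the assay, where it can compete with GAPDH subunits for one another. Even almost fully folded monomers stay silent until they assemble. Her three minutes could therefore capture mostly lag, especially at high concentrations, and whichever construct binds more tightly could look unfairly poor.

I need new, longer traces. I'll try both constructs at 50 µM for an hour, sampling every 15 seconds from mixing, and let the slower one's approach to a constant slope set my run time. Enzyme input and dilution will stay fixed, with substrate in ample supply.

Then I'll use rolling regression to locate the fastest sustained straight section of each curve. After subtracting the blank from both, I'll express that slope as a percentage of the steepest slope from the same amount of native GAPDH. Where substrate gives out first, the number is only a minimum.

I don't know that the truncated protein behaves the same way. Doubling enzyme and chaperone together should shorten its lag if assembly is the cause.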